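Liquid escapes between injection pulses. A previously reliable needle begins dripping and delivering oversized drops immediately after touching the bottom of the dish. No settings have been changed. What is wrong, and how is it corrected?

The tip has almost certainly broken against the dish. The wider opening lets the holding pressure push liquid out between pulses and passes more with each shot. Replacing the needle is the fix.

- Vent the pressure, fit a new needle and check that the holder is snug.
- Recalibrate by measuring drops in oil, and set the holding pressure so that liquid neither leaks nor draws back.
- If you have no spare and the break is small and still sharp, lower the holding pressure, shorten the pulse and recalibrate. A blunt or jagged tip will damage specimens.

Exclude anything injected since the contact, as its dose is unknown. To prevent a repeat, focus on the dish floor first and lower the needle with the fine control, or work over an agarose bed.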